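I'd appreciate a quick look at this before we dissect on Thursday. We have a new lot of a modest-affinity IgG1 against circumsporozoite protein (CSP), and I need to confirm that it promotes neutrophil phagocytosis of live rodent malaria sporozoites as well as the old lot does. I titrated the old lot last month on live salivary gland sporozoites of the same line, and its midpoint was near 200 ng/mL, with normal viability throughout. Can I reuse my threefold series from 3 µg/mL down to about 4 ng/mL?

An antibody's working range depends on the target used to measure it. Ranges taken from CSP-coated beads can be far too high for live sporozoites, which potent antibodies may opsonize at a few ng/mL. Yours was measured on live sporozoites already, so reuse it.

Run both lots side by side with one donor's neutrophils, keeping last month's volume, parasite count and parasite source. Include no-antibody wells and your usual viability check at the top dose. Then fit both curves and compare their midpoints.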